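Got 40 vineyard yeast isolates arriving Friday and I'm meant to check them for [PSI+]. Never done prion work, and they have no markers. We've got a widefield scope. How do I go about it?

I'd screen with Sup35NM-GFP, which forms foci quickly in cells that already carry [PSI+], then confirm the hits. Before Friday, request known [PSI+] and [psi-] controls and a copper-inducible CEN plasmid with drug resistance, since auxotrophic selection won't work. Avoid the mCherry version, which often glows evenly even in [PSI+] cells, and ask for Sup35NM-TagRFP-T if you need red.

1. Freeze each isolate in 15% glycerol on arrival, and check its drug sensitivity.
2. Transform using lithium acetate, recover for three to four hours in YPD, and plate on 200 µg/ml G418 or 100 µg/ml nourseothricin, as appropriate.
3. Grow three transformants each to early log phase under selection, then add 50 µM copper sulfate for two to four hours. Avoid overnight induction, which can create the prion. Vineyard strains are often copper tolerant, so dim ones may need more.
4. Wash into synthetic medium, take z-stacks at 100x, and score at least 100 cells. Foci in many cells mark a candidate, while negatives glow evenly. Trust negatives only if your [PSI+] control shows foci with the same plasmid.
5. Passage candidates three times on YPD with 3 to 5 mM guanidine hydrochloride and retest. The foci should disappear.
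6. Confirm in the untransformed isolates by SDD-AGE, an agarose gel blot for SDS-resistant aggregates, using a Sup35 antibody.

If a neighbouring lab runs SDD-AGE, or your isolates transform poorly, use that as the first screen. Wild [PSI+] is rare, around 1 to 2% of isolates, so finding none in 40 would be unsurprising.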